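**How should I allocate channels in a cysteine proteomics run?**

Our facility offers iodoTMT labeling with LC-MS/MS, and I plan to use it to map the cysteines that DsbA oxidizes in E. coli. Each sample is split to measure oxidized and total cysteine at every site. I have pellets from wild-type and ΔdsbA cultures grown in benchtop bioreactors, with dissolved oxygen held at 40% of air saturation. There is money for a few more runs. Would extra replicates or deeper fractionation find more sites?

A steady-state oxidation measurement reflects a race between disulfide formation, by any route, and the production of new protein. For a stable protein, the fraction left reduced is about t / (t + T), where t is the oxidation half-time and T is the doubling time. In oxygenated cultures, some DsbA substrates oxidize within minutes even without the enzyme. With hourly doubling, expect those to be around nine-tenths oxidized in your mutant. Holding dissolved oxygen equal preserves this problem, and deeper coverage cannot enlarge the difference.

Spend the money on oxygen-limited cultures.

1. Inoculate each strain sparsely into MOPS-glucose in 15 mL screw-cap tubes. Fill them completely, seal them and incubate at 37 °C. Grow a fresh aerated pair in parallel, with biological replicates throughout.
2. Measure density in sacrificial tubes. Sample the unopened ones at OD600 0.4, or earlier if growth is tailing off.
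3. On opening, quench 1.8 mL at once in 200 µL of ice-cold 100% (w/v) TCA, and keep it on ice for at least 20 minutes.
4. Prepare your oxidized and total channels, placing the strains you will compare in the same multiplex.
5. Normalize using abundant cytoplasmic proteins unaffected by DsbA. Turn off equalization of summed channel intensities, because the mutant really does contain less oxidized cysteine.
6. Compute oxidized over total for each site, then wild type over mutant at each oxygen level. Follow up reproducible changes of 1.5-fold or more at conserved cysteine pairs in envelope proteins. Review proteins that drop out, as they may have been degraded.

Support for the oxygen effect comes from one strain background, so inspect OmpA first. It should remain oxidized in the wild type and be far more reduced in the sealed mutant than in the aerated one. Report hits with their growth condition, because filled tubes alter metabolism and cannot establish a need for DsbA in air.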